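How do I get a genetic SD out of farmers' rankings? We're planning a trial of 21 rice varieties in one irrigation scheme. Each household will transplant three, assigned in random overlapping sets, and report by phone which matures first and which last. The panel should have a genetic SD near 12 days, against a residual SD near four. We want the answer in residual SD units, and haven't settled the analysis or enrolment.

Best answer. People often worry that nobody sees all 21 varieties, but your overlapping sets link them on one scale.

The harder issue is that many of your comparisons are foregone conclusions. A model learns how far apart two things are from how often they swap places. If they almost never swap, the distance has an enormous error, and any later step that weights by reliability all but drops it. What remains is the middle of the range.

With your ratio of three, this will affect the earliest and latest rices. You might expect their wild scores to inflate genetic SD, but their tiny weights tend to deflate it, and you would undersell the variation in maturity.

So choose enrolment first. Roughly 30 households per variety are generally enough for ratios under two, but above that you may need more than 100, meaning over 700 households for you. Try candidate numbers on simulated rankings, with true ratios of three and four, and note the bias and failed fits.

For the analysis, fit a Thurstonian model with residual variance one and a reference mean of zero. Convert the covariances to quasi-variances, q, then fit random variety effects by REML with weights 1/q. Plot q against the means and list varieties that are always first or last. A mild U is normal, but soaring ends warn of underestimation. Deleting those varieties also narrows the spread, so recruit more households or publish just the maturity order.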